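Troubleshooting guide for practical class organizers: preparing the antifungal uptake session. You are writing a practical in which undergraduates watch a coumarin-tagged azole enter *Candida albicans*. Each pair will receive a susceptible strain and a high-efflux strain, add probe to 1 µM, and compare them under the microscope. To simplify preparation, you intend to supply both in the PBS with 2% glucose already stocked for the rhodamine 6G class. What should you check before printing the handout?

**Fault to expect:** Both strains will be dark, and students will conclude that both expel the drug or that the probe is dead.

**Cause:** The loading medium is wrong for this probe. Rhodamine 6G separates these strains in PBS with glucose, but the azole at 1 µM labels neither there. It labels susceptible cells in the rich medium YPAD, probably because it accumulates in cells that are growing and making ergosterol.

**Fix:** Before class, dilute overnight cultures 1:50 into YPAD and shake them for two hours at 30 °C. Have students add 1 µM probe directly, incubate both strains for two hours, then wash and mount in PBS. They should see labeled susceptible cells and dark high-efflux cells at the same camera settings.

**Check:** Each pair should confirm that its susceptible strain is labeled before interpreting the other slide. Explain that brightness shows accumulation, whereas resistance is judged from minimum inhibitory concentrations.

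Replace the buffer with YPAD in the handout, and schedule the two-hour incubation over the lunch break.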